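Dear student,

Repression models are meant to predict how much an engineered promoter will express as repressor is added. For T7 promoters in E. coli, ordinary models promise too much silence. Expression persists at saturating repressor and grows with polymerase supply, possibly because polymerase slips in after DNA replication. An intervention that ought to stop something may merely turn it down. Keep that in mind for your project.

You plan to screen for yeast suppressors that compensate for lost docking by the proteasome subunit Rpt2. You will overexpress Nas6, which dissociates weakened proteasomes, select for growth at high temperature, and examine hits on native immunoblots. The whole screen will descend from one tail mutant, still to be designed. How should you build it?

Your screen assumes that its founding defect is complete, but a partly disabled contact can go on doing its job. Trimming the terminal residue would be your saturating repressor, and any remaining grip would be your leak. The mechanisms differ, and the idea that the tail's tyrosine provides that grip is untested. Still, a parent that withstands Nas6 would leave you little to suppress. The modeller must fit a term for the leak, whereas you can cut out the suspected source.

Delete all three residues of the HbYX docking motif. Taking only the last is enough to sensitize Rpt3 or Rpt5, but Rpt2 needs the full deletion and even then responds less strongly. The strain will be viable, with enough 26S for your gels. Before screening, confirm dissociation in ATP-containing extract with 0, 0.1 and 1 µM Nas6, going to 10 µM if needed, and check that the growth defect is large enough to select against.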